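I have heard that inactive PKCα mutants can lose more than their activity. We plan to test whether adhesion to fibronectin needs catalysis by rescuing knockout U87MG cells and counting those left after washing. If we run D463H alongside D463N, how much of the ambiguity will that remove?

Misleading failures arise when a substitution also disrupts a non-catalytic function, probably through weakened ATP binding in this case. Adding D463H, your best bet for preserving such functions, reduces that risk by no fixed amount. Rescue by either mutant shows catalysis is dispensable there, though excess adhesion could indicate a bypass. Two failures still fall short of proof. Since labs' findings disagree, check both mutants in your cells against wild type and empty vector, at matched, near-endogenous protein levels. Lean on the one whose regulation follows wild type.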